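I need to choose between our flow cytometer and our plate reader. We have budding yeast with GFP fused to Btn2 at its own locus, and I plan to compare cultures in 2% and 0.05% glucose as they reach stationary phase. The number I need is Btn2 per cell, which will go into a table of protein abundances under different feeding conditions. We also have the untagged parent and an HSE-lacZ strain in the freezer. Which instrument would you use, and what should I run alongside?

Use the cytometer, and run the untagged parent in both media. Your cultures will reach different densities, and cytometry gives fluorescence per cell directly. Keep the settings fixed, gate on single cells, subtract the matching parent's background, and compare independent cultures.

The lacZ strain would matter if you were using Btn2 to judge whether Hsf1 is active. Reporters that agree after heat can part ways under other stresses. In BY4741, glucose starvation can raise Btn2-GFP while HSE-lacZ responds poorly. The evidence for that contrast is thin and results vary among laboratories, so anyone making a claim about Hsf1 should first try both reporters under their own conditions.

Your table, however, asks only how much Btn2 is present. An increase belongs in it whichever regulator is responsible, and a flat lacZ reading would not alter the entry. Leave that strain in the freezer and report background-corrected Btn2-GFP per cell.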